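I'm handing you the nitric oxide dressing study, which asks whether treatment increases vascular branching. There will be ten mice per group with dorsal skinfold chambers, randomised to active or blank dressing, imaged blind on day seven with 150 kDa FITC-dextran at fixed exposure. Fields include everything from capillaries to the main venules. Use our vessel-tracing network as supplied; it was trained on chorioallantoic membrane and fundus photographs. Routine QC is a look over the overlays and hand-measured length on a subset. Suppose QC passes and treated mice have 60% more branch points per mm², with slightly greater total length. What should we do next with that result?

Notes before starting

The two numbers sit awkwardly together. New branches bring vessel length with them, and if a similar mesh simply became denser, 60% more junctions would need roughly a quarter more length. I have only slightly more. Many short sprouts could do that, but dextran shows only those with a filled lumen. Randomisation and blinding make allocation or operator bias unlikely, though neither protects me against a measuring error caused by the treatment.

Nitric oxide dilates vessels, and that could supply such an error. Wider vessels look brighter at fixed exposure, neighbours merge, and vessels crossing at different depths fuse more readily in the mask. The network learned on membrane and retinal photographs, so broad fluorescent venules may also come out with ragged edges or holes. Skeletonising those creates spurs and little loops, adding many junctions and hardly any length. That fits this result uncomfortably well. Passing QC does not exclude it, because length is barely affected and an overlay can look excellent while its connections are wrong.

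Leakage could add false structure too, but 150 kDa dextran should stay largely intravascular during prompt imaging, and heavy haze would have shown in the overlays. Opening of previously unperfused capillaries is another possibility. It ought to add appreciable length, however, so I rank it below the tracing problem. Neither calls for more mice at this point.

I will hold the branching claim and have junctions counted by hand on the existing raw images, using randomly chosen, coded regions from all twenty mice, with the animal as the unit. Each automated junction can then be scored as real or false, with the local vessel diameter recorded. If false calls cluster on wide vessels and the group difference collapses, the finding is dilation misread as branching. If the manual count preserves it, I can report more perfused branch points. I think inflation is more likely than not, but only that comparison will tell me how much survives.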